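The dye Fura-2 is meant to report calcium regardless of how brightly a cell is stained. Its signal under one wavelength is divided by its signal under another, so brightness should cancel. Unfortunately, the two can fade unequally, and the creeping ratio makes peaks look too high or too low. A built-in reference brings along its own sources of change.

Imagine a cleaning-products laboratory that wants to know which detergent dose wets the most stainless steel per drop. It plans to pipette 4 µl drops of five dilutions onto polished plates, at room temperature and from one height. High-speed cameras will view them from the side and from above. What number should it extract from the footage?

The conventional candidate is another self-correcting ratio, the width of the puddle over the width of the falling drop. The falling drop serves as the reference signal, and anything that enlarges it without adding liquid will distort the result, much as uneven fading does.

Crop-spray work supplies a suspect. There, pipetted surfactant droplets can carry bubbles, more often at higher doses, so the ratio can shrink as coverage expands. Whether this detergent does the same needs checking, but by geometry a drop that is one-quarter air would score 9% low, perhaps enough to demote the best cleaner.

Fading has to be estimated from a baseline, whereas the right reference here can simply be calculated. Four microlitres make a sphere 1.97 mm wide. The laboratory should search the side views for bubbles and for drops larger than that, using plain water to judge normal scatter. It should rank the doses by settled wetted area from the overhead views, at equal liquid volume, and use 1.97 mm for any normalisation.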